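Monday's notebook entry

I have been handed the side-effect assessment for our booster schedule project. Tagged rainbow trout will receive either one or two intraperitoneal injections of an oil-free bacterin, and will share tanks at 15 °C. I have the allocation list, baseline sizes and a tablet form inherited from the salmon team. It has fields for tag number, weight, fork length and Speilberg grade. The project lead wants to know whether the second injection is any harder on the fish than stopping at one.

Most people would fill in the form at the final sampling and compare grades between schedules. I expect that would give me two columns of low numbers and false reassurance. The grade mostly reflects adhesions, and pigment does not count until 5 or 6. A trout can have dark spots in its fat and perfectly free organs, and leaving out the oil does not prevent that.

My most important job is therefore to change the form. I will keep Speilberg and add two independent fields, pigmentation and adhesions, each running from 0 to 3 for none, single, moderate and extensive. A prompt will remind the scorer to inspect the fat under each injection site.

A needle and buffer alone can leave pigment, so I need buffer controls injected once and twice, as well as untouched fish. I will sample all groups about three and ten weeks after the booster date, since a late visit alone could miss a passing reaction.

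Even the new grades will miss fluid. At the bench I will record distension on the intact fish, cut along the belly clear of the injection sites, and enter fluid and leftover vaccine in different boxes. I will read K = 100 × weight (g) / fork length (cm)³ against those entries, because a swollen fish can seem well fed.

They will miss microscopic lesions too. Injection sites with fat, anterior kidney, spleen, liver and heart go into fixative regardless of appearance. I will request hematoxylin and eosin, with martius scarlet blue for fibrin. Unvaccinated trout also show fibrin, melanomacrophages, Mott cells and liver vacuolation, so same-day controls set my background.

Each score gets Kruskal–Wallis and Dunn's tests within each date, and each finding gets an affected/examined count.

The evidence behind this is slim, and the welfare cost of small spots is unknown. I will score blind and report what we see without assuming harm.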